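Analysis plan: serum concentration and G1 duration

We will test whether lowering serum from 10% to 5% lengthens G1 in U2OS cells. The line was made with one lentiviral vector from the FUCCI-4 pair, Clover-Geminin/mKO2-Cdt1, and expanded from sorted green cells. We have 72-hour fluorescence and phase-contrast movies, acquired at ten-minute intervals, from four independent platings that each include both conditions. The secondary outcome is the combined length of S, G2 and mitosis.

Analyze the existing movies by standard two-color scoring, and keep the line as it is. Rebuilding would be worth considering if the cells stably expressed H1-Maroon1, which, on limited evidence, can impair U2OS proliferation. That fusion is on the SLBP vector, which these cells never received. The founders were also sorted while Geminin-positive, so the sort did not favor the Geminin-low, Cdt1-bright cells that are often quiescent or senescent.

1. Code the movie names so that scorers cannot tell the serum concentration.
2. Segment nuclei on the merged green and orange channels. In each channel, subtract the background measured in a ring around the nucleus.
3. Link nuclei into tracks. Confirm every division in phase contrast, because both reporters are dim just after mitosis.
4. Enroll all cells born in the first 24 hours. This gives each a known starting time and up to 48 hours or more of follow-up.
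5. Define the end of G1 as the first of three consecutive frames with Geminin above a fixed threshold. Set that threshold from the signal in newborn cells, and apply it to both conditions.
6. Calculate G1 as the time from birth to that frame. Calculate combined S, G2 and mitosis as the time from that frame to the next division.
7. Retain cells that leave the field or reach the last frame mid-phase as censored observations, since dropping them would favor fast cells. Record deaths separately.
8. Estimate Kaplan-Meier median durations for each condition within each plating. Subtract the 10% value from the 5% value, and report the mean of the four paired differences with its 95% confidence interval.
9. As routine quality control, inspect each movie for focus drift, bleaching and crowding, and report any excluded fields with the reason.

A consistent increase in the primary outcome will be read as a lengthening of G1 by reduced serum in this line.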